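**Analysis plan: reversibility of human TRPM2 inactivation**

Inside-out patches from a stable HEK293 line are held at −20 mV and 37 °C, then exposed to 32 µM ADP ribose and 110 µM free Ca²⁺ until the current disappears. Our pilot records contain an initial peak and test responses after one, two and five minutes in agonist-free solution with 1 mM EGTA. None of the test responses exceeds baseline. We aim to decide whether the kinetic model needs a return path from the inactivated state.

Flat records like these can arise when inactivated channels remain bound to Ca²⁺. Because Ca²⁺ promotes inactivation, that state must bind it more tightly, and the roughly 1 nM left by EGTA may saturate it. Recovery proceeds at approximately k₀/(1 + [Ca²⁺]/K), with k₀ the Ca²⁺-free rate and K that state's apparent dissociation constant. The pilot data therefore cannot establish irreversibility.

The primary comparison will be an EGTA wash followed by an equally long CDTA wash on the same patch. The latter will contain 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES (pH 7.1, NaOH), without Mg²⁺ or ADP ribose, giving low picomolar Ca²⁺. All bath solutions will include 10 µM dioctanoyl-PIP₂ and 200 µM AMP.

We will use few 1–2 s test pulses, since each depletes the recovered pool. Peaks normalized to the initial response will be fitted against cumulative wash time, excluding pulses, to obtain a time constant and a plateau. We expect partial recovery.

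Recovery only after CDTA will support a Ca²⁺-dependent return path. Existing evidence is qualitative, the picomolar level is calculated, and CDTA might also remove structural metals.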